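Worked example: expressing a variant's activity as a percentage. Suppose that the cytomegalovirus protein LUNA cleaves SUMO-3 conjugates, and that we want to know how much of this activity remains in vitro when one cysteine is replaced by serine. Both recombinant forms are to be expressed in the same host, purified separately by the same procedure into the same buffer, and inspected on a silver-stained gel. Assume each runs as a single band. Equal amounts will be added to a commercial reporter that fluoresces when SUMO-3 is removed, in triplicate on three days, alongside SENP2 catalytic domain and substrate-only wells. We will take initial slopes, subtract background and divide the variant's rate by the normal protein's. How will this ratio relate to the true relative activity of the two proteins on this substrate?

Let's write each corrected slope as protein added, times the fraction that is functional, times its turnover rate, times fluorescence per product. The fluorescence factor cancels because reporter and buffer are shared, and equal amounts of similarly pure protein cancel too. That leaves whatever differs between two separate purifications.

Could the variant carry an inhibitor that silver staining misses? To mimic inactivity, it would have to suppress nearly all cleavage after dilution into the assay while being largely absent from the normal preparation. With the same host, procedure and buffer, and proteins differing by one atom, we have no likely source for that difference. Mixing the preparations would test it, but we have little reason to expect inhibition.

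Could the functional fractions differ? A single band doesn't establish folding, and repeated assay days don't average out a preparation difference. However, cysteine to serine is a conservative change, and matched handling should leave only modest differences. These could blur 80% against 100%, but would hardly turn full activity into a few percent. Any misfolding caused by the substitution itself belongs to the effect we are measuring.

We should therefore expect the ratio, multiplied by 100, to approximate the variant's true percentage activity at this substrate concentration, with no built-in bias in either direction. If its slope is indistinguishable from substrate alone, we report activity below the detection limit.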